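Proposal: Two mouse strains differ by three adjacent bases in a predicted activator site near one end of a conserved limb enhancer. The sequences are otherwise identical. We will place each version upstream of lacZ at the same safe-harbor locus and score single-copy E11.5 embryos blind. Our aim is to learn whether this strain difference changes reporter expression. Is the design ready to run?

Review: This resembles the familiar attempt to infer a component's normal job by altering it, where local damage may disable much more than the component itself. Substitutions can silence a limb enhancer that tolerates deletion of the same region, possibly by disrupting a protein complex. Lost staining can therefore overstate the need for an activator.

That could well happen with these three bases, but the stated question is whether this exact sequence difference changes expression. A variant that dims the reporter by obstructing the whole enhancer has changed expression just as surely as one that loses an activator. The answer is the same under either mechanism.

Proceed with the two constructs. Compare expressing embryos out of all transgenics, along with pattern and strength, and report any difference as the effect of the variant on reporter activity.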